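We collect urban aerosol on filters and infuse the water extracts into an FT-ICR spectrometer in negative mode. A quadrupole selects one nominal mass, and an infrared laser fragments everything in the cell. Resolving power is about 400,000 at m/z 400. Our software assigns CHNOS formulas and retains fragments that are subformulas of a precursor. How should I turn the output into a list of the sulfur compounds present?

Audit the formulas with the subformula filter switched off. Your peaks span about 1 mDa, enough to conceal phosphorus, chlorine or fluorine compounds under a tidy CHOS assignment, and filtering deletes their evidence.

Within each recalibrated window, subtract every measured fragment mass from each singly charged precursor. Search negative-mode reference losses covering those elements, with a tolerance set by your standards. If P, Cl or F matches repeatedly exceed decoy rates, reassign with those elements and check isotopologues or record longer transients. Experience comes from limited collision-induced data, so verify laser-induced losses using standards.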